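Alkaline lysis is meant to get DNA out of cells quickly. It also unzips the double helix, which ought to defeat sequencing preparations that require double strands. Nevertheless, certain alkaline extracts of bacterial cultures give good sequence once precipitated and cleaned. Nobody has established how enough suitable DNA remains or recovers.

Antibody staining is used to measure the sugary capsule around bacteria. Workers may avoid formalin for fear of spoiling the binding sites, but a loose capsule can stain better after fixation, probably because it is tied in place. Both treatments sound fatal to the assay, yet leave what it needs.

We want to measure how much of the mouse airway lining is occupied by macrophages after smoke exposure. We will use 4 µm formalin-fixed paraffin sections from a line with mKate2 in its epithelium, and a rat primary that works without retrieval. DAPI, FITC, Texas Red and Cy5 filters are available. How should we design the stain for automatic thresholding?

This specimen already holds something detectable, and destructive preparation cannot be trusted to clear it. The resemblance is one of reasoning only:

- **The treatment** is alkali, formalin or, here, the journey through wax.
- **The survivor** is usable DNA, a binding site or a fluorescent protein.
- **The cost of overlooking it** is a good method rejected in the first two cases, but epithelium counted as macrophages in ours.

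It is known that mKate2 can keep its own fluorescence through fixation, embedding and dewaxing. Its emission peaks near 633 nm, against 617 nm for Alexa Fluor 594, so expect Texas Red filters to merge them and exaggerate the area. Reserve that channel for the reporter and try Alexa Fluor 647 for macrophages. Beforehand, image DAPI-only sections from smoke-exposed mice with and without the reporter, using equal exposures, and verify that almost nothing passes the Cy5 threshold.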